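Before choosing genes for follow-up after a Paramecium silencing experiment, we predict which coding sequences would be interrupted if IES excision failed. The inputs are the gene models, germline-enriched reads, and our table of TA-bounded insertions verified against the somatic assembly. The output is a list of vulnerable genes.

1. Retrieve rejected insertions and reassemble uncalled read-end pileups. Two IESs a few bases apart align as one and fail verification, making their gene look IES-free.
2. Split each germline segment where the somatic junction's two nearby TAs and spacer recur, allowing one-base spacers, because those bases are retained.
3. Require two TA-bounded parts of at least about 26 bp each, totaling the net insertion, whose removal restores the somatic sequence exactly.
4. Confirm with reads spanning the spacer and outer junctions, because splitting is unbenchmarked. Add both IESs before listing genes.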